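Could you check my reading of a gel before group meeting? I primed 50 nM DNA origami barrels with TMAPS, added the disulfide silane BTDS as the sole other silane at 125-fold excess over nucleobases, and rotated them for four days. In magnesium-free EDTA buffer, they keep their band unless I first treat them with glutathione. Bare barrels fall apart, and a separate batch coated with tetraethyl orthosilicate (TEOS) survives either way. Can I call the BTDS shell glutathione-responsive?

People usually credit a coating with its main precursor's properties, which can mislead when TEOS shares the reaction. Even outnumbered fivefold by BTDS, TEOS can leave a shell resistant to glutathione, probably by condensing first. The remedy is BTDS alone, at a higher dose and for longer.

Your barrels were coated that way, and TEOS went only into a separate batch, so nothing competed. Go ahead and report that glutathione removes their protection. Because outcomes differ among laboratories, confirm by routine electron microscopy that the lost band corresponds to disassembled barrels.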